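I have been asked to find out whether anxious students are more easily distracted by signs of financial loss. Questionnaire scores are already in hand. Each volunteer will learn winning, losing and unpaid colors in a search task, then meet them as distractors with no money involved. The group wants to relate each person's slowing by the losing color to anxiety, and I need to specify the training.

Charge for correct responses to the losing color, and make all misses free. I'll use −10 cents with probability 0.8 and +10 otherwise, reversed for the winning color. If misses cost more than hits, my anxiety correlation could reflect learning to save money. I expect most responding to survive if I leave the rules unexplained, but will verify that in anxious volunteers. Each trial will use the color with the lowest correct tally, equalizing practice. I'll also ask what drove earnings, since loss capture concentrated among people naming color could signal purposeful withholding.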